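A pulldown is meant to reveal which proteins travel together. I've been reading that fishing out one subunit can miss a large change in the complexes bound by the kinase Akt, because nearly all the others are untouched. The bulk signal reflects the fraction affected multiplied by the size of the change.

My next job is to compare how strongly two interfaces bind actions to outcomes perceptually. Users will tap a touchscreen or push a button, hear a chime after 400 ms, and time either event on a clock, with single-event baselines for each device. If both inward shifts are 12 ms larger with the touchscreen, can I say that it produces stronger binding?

I too would have only a bulk figure, which could be a big effect multiplied by a small fraction. My equivalent of the Akt-bound pool is the set of trials where users report the wrong event, each about 400 ms out. If that happened on an extra 3% of touchscreen trials, I'd get my 12 ms and might praise the more confusing device.

Subtracting baselines won't separate confusion from binding, and I have no antibody to fish out those trials. I'll keep them all and fit a false-report mixture for each user and device, with its two components fixed from the baselines. I'll compare it by AIC with null and causal-inference fits, report the error rates, and plan now to show the device difference with and without users best described by false reports.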